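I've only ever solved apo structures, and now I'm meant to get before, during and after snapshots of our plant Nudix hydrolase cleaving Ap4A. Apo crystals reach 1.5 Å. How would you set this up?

I'd soak Ap4A into your apo crystals without catalytic metal, then start the reaction with magnesium and freeze a time series. First check that packing leaves the site accessible and its loops free to close.

1. For the before state, soak with 2 to 5 mM Ap4A for 10 to 60 minutes, adding 1 mM EDTA. If binding needs metal, replace EDTA with calcium, after confirming that it blocks turnover.
2. For the reaction, transfer to cryoprotectant containing Ap4A and 10 to 20 mM MgCl2, without EDTA or calcium. Freeze two or three crystals each at 15 seconds and 1, 5, 20 and 60 minutes. A manganese series locates the metals by anomalous signal.
3. For the after state, let the reaction finish overnight without replenishing Ap4A, and confirm completion in omit maps. As a comparison or fallback, soak apo crystals with magnesium and 5 to 10 mM each of ATP and AMP, the expected plant enzyme products.

Wash out phosphate, sulfate or citrate, which compete for the site or metal. If turnover is too fast, lower the pH or work at 4 °C. If crystals crack, co-crystallize with a nonhydrolyzable analogue or a catalytic glutamate to glutamine mutant.

Expect the middle snapshots to be substrate and product mixtures, best seen in isomorphous difference maps against time zero. If your two after structures differ, try the reacted one first when modeling these mixtures. Its phosphate may keep the pose left by inversion, while soaked product can relax and leave a peak that resembles an intermediate. For a transition state mimic, metal fluorides with products are worth a try, though less dependable here than in ATPases.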